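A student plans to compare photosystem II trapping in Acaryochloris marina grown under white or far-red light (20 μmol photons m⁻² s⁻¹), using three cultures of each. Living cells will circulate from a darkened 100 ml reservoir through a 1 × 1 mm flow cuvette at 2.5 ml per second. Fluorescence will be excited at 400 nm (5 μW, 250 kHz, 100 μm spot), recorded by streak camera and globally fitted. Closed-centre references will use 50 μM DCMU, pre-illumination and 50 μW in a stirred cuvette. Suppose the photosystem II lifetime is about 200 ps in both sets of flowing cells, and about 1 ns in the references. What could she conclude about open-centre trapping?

Assigning 200 ps to open centres requires that the measurement itself closes few of them. A flow of 2.5 ml per second through 1 mm² gives a mean speed of 2.5 m per second, so a cell crosses the spot in about 40 μs and receives about ten pulses. Each 20 pJ pulse delivers roughly 5 × 10¹¹ photons per cm². With a rough photosystem II cross-section of 10⁻¹⁴ cm², about 0.5% of centres are excited per pulse, or 5% per passage. The average closed fraction during observation is about half that. Slower flow near the walls raises it somewhat, but tens of percent would be needed to undermine the assignment, and a small closed fraction would mainly add a weak nanosecond tail.

Closure could also accumulate through recirculation. However, the reservoir turns over in about 40 seconds, whereas centres reopen in milliseconds, and only a fraction of cells cross the beam on each pass. The fivefold longer reference lifetime confirms that the flowing cells are far from closed.

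She can conclude that photosystem II with essentially open centres traps excitation in about 200 ps under both growth lights, with no difference resolved by this measurement. Comparison with the references suggests a photochemical efficiency of roughly 1 − 200/1000, or 80%, in both. This describes overall trapping, including energy migration through the antenna, so it does not by itself establish identical antenna sizes or intrinsic charge-separation rates.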